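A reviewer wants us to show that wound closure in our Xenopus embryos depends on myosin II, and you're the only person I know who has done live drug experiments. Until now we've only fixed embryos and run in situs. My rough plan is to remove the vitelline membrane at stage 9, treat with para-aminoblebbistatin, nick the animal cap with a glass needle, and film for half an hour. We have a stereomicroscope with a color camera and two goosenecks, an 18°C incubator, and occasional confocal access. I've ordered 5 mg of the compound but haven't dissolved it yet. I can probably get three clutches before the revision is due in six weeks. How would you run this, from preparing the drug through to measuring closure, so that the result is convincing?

Your plan should work on the stereomicroscope, provided you keep the goosenecks dim. I'd compare 100 µM drug with DMSO-treated siblings in all three clutches, aiming for 10 embryos per group per clutch.

Dissolve the 5 mg in 325 µl of anhydrous DMSO for about 50 mM, and freeze 10 µl aliquots in the dark at −20°C. On the day, vortex one into 5 ml of 1/3x MMR and check for crystals. Controls get 0.2% DMSO. Use early embryos from the first clutch to practice wounding and try 25, 50 and 100 µM. Staggered fertilizations will give you several batches at stage 9.

Remove the vitelline membrane from the vegetal side to spare the cap, and settle the embryos in agarose wells. Keep them submerged, because they burst at the surface. Pretreat in the dark for 45 minutes at 18°C, then make shallow wounds about 200 µm across in the outer layer. Film five at a time, still in drug, every 30 seconds with fixed exposure and white balance. Light from both sides, photograph a micrometer, and alternate groups while checking bath temperature, since warming speeds closure. Add a 60-minute image to distinguish delay from failure.

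Wound and film under the lowest usable light, and block it between frames. Although the drug is sold as photostable, a few minutes under goosenecks at full power can undo its block in sea urchin embryos, apparently by inactivating it. That may not hold in Xenopus, so in your pilot compare 30-minute wounds in filmed embryos and treated siblings kept dark at the same temperature.

Trace the pale wounds in Fiji, blind to treatment, and plot area as a fraction of starting area. Choose one endpoint beforehand, such as the fraction remaining at 15 minutes, and analyze it with clutch as a blocking factor. Show each clutch separately, and confirm that starting sizes match.

For specificity, add the inactive (+) enantiomer of blebbistatin or, more usefully, test 50 to 100 µM Y-27632, which reduces myosin activation through ROCK. Recovery after washout argues against toxicity. Use your confocal time for phalloidin staining of embryos fixed 10 minutes after wounding, skipping the methanol from your in situ protocol because it ruins phalloidin binding.

If the effect is weak even in the dark, suspect penetration. Try 200 µM with longer pretreatment and matched DMSO, then wounded animal cap explants, which expose the inner surface to drug.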